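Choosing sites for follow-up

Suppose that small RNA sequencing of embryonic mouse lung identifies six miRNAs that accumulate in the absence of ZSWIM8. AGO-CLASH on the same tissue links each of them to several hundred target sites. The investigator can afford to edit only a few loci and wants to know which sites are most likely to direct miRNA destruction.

Read counts are a poor guide in mammals, where most chimeras come from ordinary targets. What usually distinguishes a trigger is extensive 3′ pairing, which reshapes AGO. Among bound UTR and noncoding sites, demand perfect seed pairing, no subsequent mismatch run longer than seven, and six or more contiguous pairs in the miRNA's final 13 nucleotides. Require vertebrate phyloP above zero for both paired stretches. Then run RNAhybrid with only the miRNA's 3′ region and test the lowest-energy sites first. Laboratories report mixed success, so confirm that your ranking recovers established triggers.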